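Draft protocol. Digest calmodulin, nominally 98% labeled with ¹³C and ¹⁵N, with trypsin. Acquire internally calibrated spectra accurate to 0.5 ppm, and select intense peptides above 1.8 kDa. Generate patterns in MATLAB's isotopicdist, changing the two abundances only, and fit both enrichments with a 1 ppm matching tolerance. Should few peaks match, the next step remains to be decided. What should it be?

Comments. The draft treats a calculation as exact while running it under conditions it wasn't built for. Internal approximations that are harmless in normal use can then outweigh measurement error.

Here a natural-abundance simulator supplies the reference masses. Failed matches would invite needless recalibration or a looser tolerance, and at 2–5 ppm many wrong carbon and nitrogen combinations fit well.

Suspect the simulator first. Close to full enrichment, isotopicdist used this way can misplace peptide peaks by more than 5 ppm. Its default Fourier settings and reference are probably to blame, but evidence is limited, and neither an offset nor a wider window is a known cure.

1. Regenerate the patterns with a direct centroid calculator such as emass.
2. Verify, well within 1 ppm, that 100% labeling gives the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.
3. At 98%, check the mean mass against the sum of abundance-weighted atomic masses.
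4. Refit at 1 ppm, refining both enrichments to 0.1 percentage point.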